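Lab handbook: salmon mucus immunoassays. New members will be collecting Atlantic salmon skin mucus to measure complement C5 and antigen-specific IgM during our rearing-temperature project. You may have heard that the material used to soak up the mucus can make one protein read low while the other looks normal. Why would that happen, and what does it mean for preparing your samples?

The material probably holds back some of the protein. However, C5 is measured by sandwich ELISA and IgM by amplified ELISA, so it could instead release something that disturbs one assay. The pattern itself is clear: medical wipes lower C5 without detectable IgM loss, gauze lowers IgM without clear C5 loss, and cotton lowers both. A control that meets no absorbent exposes the problem under either explanation.

1. Cut Kimberly-Clark medical wipes and Norgesplaster gauze to 2.5 × 7 cm. These are the first choices for IgM and C5 respectively, but your own supplies need checking.
2. Scrape mucus from several fish, including weak and strong samples. Scraping supplies mucus untouched by absorbent, and the range shows whether recovery is consistent.
3. Divide each sample into 300 µL aliquots, one per material and one control, so that differences between fish cannot pass for material effects.
4. Load 0.45 µm centrifugal filter tubes holding each material, with none in the control. Spin all at 13,000 × g for 10 minutes at 4°C, so that only the absorbent differs.
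5. Assay both proteins against standard or reference dilution curves, with matched aliquots on one plate to avoid plate differences. This step matters most, because passing for one protein does not qualify a material for the other.
6. Calculate percentage recovery as 100 × concentration with absorbent / control concentration. Look for high, consistent values, without counting on 100%.
7. Compare gauze with wipes for C5 at matching sites on opposite sides of the same fish. Absorbing with wipes gives lower C5 than scraping or wiping off, but those methods differ in fraction collected, volume and skin damage, so gauze may not remove the gap.
8. Fix the body site for each material, since specific IgM reads higher on the tail than the trunk.
9. Use one material if it passes for both targets. Otherwise, collect with separate materials and keep the filtrates apart.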